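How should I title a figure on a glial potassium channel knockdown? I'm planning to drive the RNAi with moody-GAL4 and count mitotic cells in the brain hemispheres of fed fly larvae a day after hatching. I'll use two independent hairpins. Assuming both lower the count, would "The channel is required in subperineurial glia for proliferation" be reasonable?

Two hairpins help establish which gene matters, but they share a driver, so they can't establish which cells matter. In hemispheres like yours, moody-GAL4 lights up most subperineurial glia plus getting on for half of the neuropil glia. I'd put my money on the RNAi reaching both sets, which would leave either as the possible culprit.

Cross your stock to a nuclear reporter, keep age, diet and temperature the same as in your assay, and stain for Repo. Go through ten or so hemispheres with the reporter hidden, sorting every glial nucleus by shape and location: surface, cortex or neuropil border. Then reveal the reporter. Record how much of each subtype is labeled and how much of the labeled total is subperineurial.

If the subtype is central to your story, I'd have a go with a second driver that you've confirmed skips neuropil glia. Seeing the same drop would back your title. For now, assuming your counts show the usual pattern, use "Channel knockdown in moody-GAL4 cells, including subperineurial and some neuropil glia, reduces proliferation."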